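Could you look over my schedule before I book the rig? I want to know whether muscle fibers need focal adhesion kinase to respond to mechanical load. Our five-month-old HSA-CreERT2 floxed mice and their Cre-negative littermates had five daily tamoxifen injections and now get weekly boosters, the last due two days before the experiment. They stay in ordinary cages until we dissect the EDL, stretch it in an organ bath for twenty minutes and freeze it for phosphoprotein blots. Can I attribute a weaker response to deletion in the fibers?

Yes, keep your schedule. Boosters become a concern when satellite cells are activated in a dosed animal, as during surgical overload, because their differentiating progeny turn on the HSA promoter and may lose the gene too. Your muscles are first loaded after dissection, and twenty minutes is far too short for differentiation.

Confirm protein loss in unstretched muscle, then compare the stretch response between equally dosed genotypes. Reports on this driver's specificity are mixed, so check sorted satellite cells for recombination once in your colony. Go ahead and book the rig.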